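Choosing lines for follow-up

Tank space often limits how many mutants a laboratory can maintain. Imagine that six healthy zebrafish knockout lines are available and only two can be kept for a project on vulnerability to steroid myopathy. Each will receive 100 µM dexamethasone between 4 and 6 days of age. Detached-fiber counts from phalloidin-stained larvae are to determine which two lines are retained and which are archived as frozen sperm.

Most people would fix after dosing and keep the highest scorers. Because treated fibers generally look intact despite atrophy gene induction, that ranking could rest on noise around zero.

A serviceable alternative, though not proven to rank better, is to finish with an hour awake at 39 °C, which exposes detachment. Test every line and wild types with drug and vehicle, both heated and at 28.5 °C, then fix promptly and count blind. The ranking describes susceptibility under heat challenge, whose mechanism remains uncertain. Keep the two lines with the greatest drug-dependent detachment above wild type.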